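A short, ready-trimmed peptide can be shown to T cells without any processing. Yet treat the presenting cells with rapamycin, and even the response to that peptide can fall, possibly through drug carryover or generally poorer stimulation. An assay of processing can thus shift because the treatment has touched another link in the chain leading to the signal.

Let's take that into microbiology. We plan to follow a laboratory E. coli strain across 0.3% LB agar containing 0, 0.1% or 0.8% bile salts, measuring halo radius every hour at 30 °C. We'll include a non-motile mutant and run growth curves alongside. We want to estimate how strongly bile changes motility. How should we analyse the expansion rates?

You might simply regress rate on dose. But our treatment also reaches a later link, and a regression will lump its effects there together with those we care about. Swimming is our counterpart of processing, and travel through the gel is our T-cell response. If the gel yields more easily, we will probably overestimate stimulation or miss inhibition. And don't mistake the mutant for our peptide control, because it may sit still in firm and weak gels alike.

Bile salts can indeed soften 0.3% agar, even at our lower dose, although the evidence comes from one preparation and gives no size. So the analysis needs another measurement. Pour 3.0, 3.5, 4.0 and 4.5 g agar per litre, with and without bile, gauge firmness by bead sinking, and plot expansion rate against firmness. One shared curve means that softening could explain the difference. Separation at equal firmness, with similar growth, supports a cellular effect. Pre-exposure and bile-free plates remove the confound but may let the response lapse, so seek your confirmation by filming cells kept in broth with and without bile.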